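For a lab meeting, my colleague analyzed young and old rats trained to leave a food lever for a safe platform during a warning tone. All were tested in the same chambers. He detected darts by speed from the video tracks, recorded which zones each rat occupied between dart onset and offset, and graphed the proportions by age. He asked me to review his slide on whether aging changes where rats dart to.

I told him the graph shows where rats move fast, which may omit where they started and stopped. An older rat that barely clears the threshold could cross the whole chamber yet earn a platform-only label. I asked him to widen every dart by one second at both ends, reclassify it as platform, lever, both or neither, and display that age comparison beside the original. Claims about routes should rest on the widened tracks. The ideal width is unsettled, so he should also try half a second and two seconds.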